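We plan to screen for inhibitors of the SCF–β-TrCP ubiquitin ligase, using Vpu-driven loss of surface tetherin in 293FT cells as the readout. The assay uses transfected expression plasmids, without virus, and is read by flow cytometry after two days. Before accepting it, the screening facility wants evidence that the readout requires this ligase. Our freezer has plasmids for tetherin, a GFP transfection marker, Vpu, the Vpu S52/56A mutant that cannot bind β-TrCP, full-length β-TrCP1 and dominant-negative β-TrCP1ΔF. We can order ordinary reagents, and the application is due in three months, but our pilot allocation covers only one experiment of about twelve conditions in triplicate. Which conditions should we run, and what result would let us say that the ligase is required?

The freezer suggests an easy experiment, asking whether S52/56A and β-TrCP1ΔF each restore surface tetherin. Both probably would, but they act on the same small patch of Vpu. The mutant removes its phosphoserines, and excess ΔF can sit on them. That region also influences engagement of clathrin adaptors, so both could block tetherin missorting even if ubiquitin ligation were dispensable.

This matters because Vpu can keep tetherin off the surface without degrading it. A ligase inhibitor might then preserve total tetherin while leaving your flow signal unchanged. Transfection variation worries me less, since GFP gating and matched DNA should handle it, and the absence of virus is fine for a surface measurement.

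I need to remove ligase function while leaving Vpu unobstructed. Depleting β-TrCP1 alone could mislead because β-TrCP2 can substitute, so both must go. MLN4924 adds a test of catalytic activity. It inhibits cullin ligases broadly, but alongside specific depletion it helps distinguish needing an active ligase from merely needing β-TrCP bound. Three months is enough to obtain these reagents.

I would run five backgrounds, each with and without wild-type Vpu, all containing tetherin and GFP. They would be control siRNA, combined β-TrCP1 and β-TrCP2 siRNAs, an independent siRNA pair, the first pair plus siRNA-resistant full-length β-TrCP1, and control siRNA plus MLN4924 for roughly the final eighteen hours. Condition eleven would be S52/56A, and twelve would be GFP alone for staining background, with vehicle matched throughout. The pairing separates effects on Vpu action from changes in baseline tetherin.

I would run those twelve in triplicate and call the ligase required only if both knockdowns and MLN4924 largely abolish Vpu-dependent surface loss in live cells, and added β-TrCP1 restores it. My two checks, on portions of the same cultures, would be that Vpu expression is preserved and that TNF-induced IκBα degradation is blocked by the inhibitory treatments. If surface loss persists despite that block, I would not submit this readout. I am confident in the logic of the test, but I think there is a substantial chance, perhaps better than even, that the assay will fail it.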